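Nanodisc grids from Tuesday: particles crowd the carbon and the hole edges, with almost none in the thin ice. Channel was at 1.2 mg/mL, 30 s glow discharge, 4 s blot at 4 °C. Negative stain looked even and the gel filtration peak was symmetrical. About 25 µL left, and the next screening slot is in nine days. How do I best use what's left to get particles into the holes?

Your best bet is a continuous support film, with repeated application on holey grids as the second approach. The stain and gel filtration suggest the sample is fine. You have enough for about eight 3 µL applications, but support films work with diluted sample, so they cost very little.

There are three likely causes, in this order:

1. The carbon is soaking up the particles. Graphene oxide or 2 nm continuous carbon holds them over the holes instead. Carbon is easier, while graphene oxide gives less background for a channel below about 200 kDa. Alternatively, saturate the holey carbon by applying sample twice, or use gold foil grids.
2. The ice is too thin at the center and pushes the discs outward, which would explain the crowded edges. Blot for 2 to 3 s and use 1.2 µm holes if yours are larger.
3. The concentration is marginal, as nanodiscs often need 2 to 5 mg/mL over open holes. Concentrating 25 µL would lose too much, so leave that for the next prep.

Tuesday's images can help separate these. Particles in thicker holes point to ice thickness, whereas empty holes at every thickness point to adsorption or concentration.

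I would spend the sample like this:

1. Use 3 µL to make dilutions of 0.05, 0.1 and 0.25 mg/mL, and freeze four to six support film grids, waiting 30 s before blotting. Glow discharge thin carbon gently, for about 10 s, and skip that step for graphene oxide already on the grid.
2. Use 12 µL for two holey carbon grids with double application. Apply 3 µL, wait 20 s, wick from the side, reapply and blot for 3 s.
3. Use 6 µL for two gold foil grids, blotted for 2 and 3 s.

Avoid detergent additives for now, since they can disturb the discs and usually demand more protein. Freeze the grids in the next day or two, because they will keep in liquid nitrogen and the channel may not last nine days in the fridge.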